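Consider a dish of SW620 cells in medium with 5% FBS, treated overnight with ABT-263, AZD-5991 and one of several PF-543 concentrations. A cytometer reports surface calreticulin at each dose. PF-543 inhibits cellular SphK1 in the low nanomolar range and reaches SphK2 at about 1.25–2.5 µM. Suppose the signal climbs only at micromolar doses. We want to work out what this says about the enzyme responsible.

Concluding that SphK2 must be inhibited wrongly assumes that cells make all their own sphingosine-1-phosphate (S1P). Schematically, there are three sources:

Available S1P = SphK1 contribution + SphK2 contribution + serum contribution.

At 100 nM, PF-543 largely removes the first term. If calreticulin rises only when the total falls far enough, a flat response means that the remaining sources suffice. Either could be responsible. Micromolar drug does not resolve this, because it also brings possible off-target effects.

To test the first term, we must therefore shrink the third. Rinse the cells and treat in 5% delipidated FBS from the start, with ordinary FBS in parallel. Using submaximal mimetics, calculate for each medium:

E = signal with mimetics and PF-543 / signal with mimetics alone.

If E exceeds one at 100 nM after delipidation, SphK1 inhibition appears sufficient there. If micromolar doses remain necessary despite verified SphK1 inhibition, SphK2 or another target becomes likelier.

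This model is unproven, and delipidation changes other lipids too. Test it by restoring the third term with albumin-bound S1P, which should push E toward one.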